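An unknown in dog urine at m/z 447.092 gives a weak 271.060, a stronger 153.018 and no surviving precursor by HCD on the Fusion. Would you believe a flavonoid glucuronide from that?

Yes, as a tentative class assignment. The 176.032 loss matches a glucuronide, 271.060 fits a protonated trihydroxyflavone or isoflavone, and 153.018 is the classic fragment of a dihydroxylated flavonoid A ring. In dog urine, my first candidate would be genistein glucuronide from soy in the food, followed by apigenin glucuronide. These ions can't distinguish them or place the sugar.

The missing precursor is unsurprising because O-glucuronides cleave easily. However, those aglycones are tough, so 153 exceeding 271 suggests either high collision energy or a low MS2 first mass. With Orbitrap detection, the Fusion can lose ions above roughly five times the first mass, so starting at 50 could weaken 447 and perhaps 271. Not every lab sees this, so check by comparing starts of 50 and 100 at your current energy. Then rerun at HCD 15, 30 and 50 with the scan starting near 100. You should see 271 dominate at the gentler settings. Check too that the fragments follow the 447 elution profile, to exclude co-isolation.

For the aglycone, run MS3 on 271. Genistein tends to give 215, 243 and 253 alongside 153, while a clear 119 favours apigenin. Negative mode should show 445.078 giving 269.046, with 175.025 and 113.024 supporting the glucuronide.

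The cheapest firm evidence is to treat an aliquot with beta-glucuronidase, alongside a no-enzyme control, and match the released peak to genistein and apigenin standards. Before that, look in your existing data for daidzein glucuronide at 431.097, which would support soy.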